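A neuron deep in a thick, room-temperature spinal slice can retain part of its hyperpolarisation-activated current after an hour in the blocker ZD7288, probably partly because the drug penetrates slowly. A brief application suited to thinner, warmer tissue makes that neuron seem insensitive.

Leaves engineered to make the plastic PHB in their cytosol can seem equally unresponsive on day five, when fluorescent reporters are bright. Polymer is measurable by day thirteen, after a second gene delivery. In each case, a faster system's timetable hides a real capacity.

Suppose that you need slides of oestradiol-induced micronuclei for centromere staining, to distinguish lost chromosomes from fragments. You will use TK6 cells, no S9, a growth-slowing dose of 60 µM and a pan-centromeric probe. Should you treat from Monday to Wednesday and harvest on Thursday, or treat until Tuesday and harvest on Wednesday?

The treatment slows the process being sampled, and slow processes look empty when stopped on a normal schedule. The one-day treatment corresponds to the brief drug application, and micronuclei to the late polymer. Wednesday's slides could hold mostly spontaneous micronuclei, whose composition you would wrongly attribute to oestradiol.

Choose Thursday. Even at cytotoxic doses, 24 hours plus recovery can leave micronuclei at background, probably because arrested cells need longer to divide with the compound present. Recovery does not make up that exposure.

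1. Seed at 100,000 cells/mL a day before dosing.
2. Expose for 48 hours beside vehicle controls, keeping cultures below one million cells/mL.
3. Wash, and incubate for 23 hours in 4.5 µg/mL cytochalasin B.
4. Verify that micronuclei exceed the control frequency before applying the probe.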